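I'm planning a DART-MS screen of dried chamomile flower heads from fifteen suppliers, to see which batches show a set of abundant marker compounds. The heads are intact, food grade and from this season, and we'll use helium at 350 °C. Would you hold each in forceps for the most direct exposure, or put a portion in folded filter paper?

Consider how well the sample will hold together in a hot wind. Dry, delicate structures tend to lose bits, which land downstream and keep emitting after the sample has gone. A flower head is a cluster of tiny florets and pollen, so I suspect that a good batch could leave enough behind to make a poor one pass.

I'd choose paper. Even intact dried leaves can singe and shed into the inlet from forceps, whereas a paper cone confines leaf or powder and still lets analytes out. Fold a 7 cm disc into quarters, put about 10 mg in the tip, and clamp it closed on the gas axis for 30 seconds. I'm extrapolating from leaves, and paper often costs some signal, so run one good batch three times first. Every marker should exceed a signal-to-noise ratio of 3, and an empty cone afterwards should show none.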